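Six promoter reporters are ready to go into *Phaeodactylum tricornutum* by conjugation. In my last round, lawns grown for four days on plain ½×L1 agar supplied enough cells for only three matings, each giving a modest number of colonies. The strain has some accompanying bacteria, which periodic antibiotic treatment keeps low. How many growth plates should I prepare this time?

Each mating consumes 200 µL at 5 × 10⁸ cells/mL, or 10⁸ diatoms. With P plates yielding h cells each, you can perform P × h ÷ 10⁸ matings. Each produces 10⁸ × e colonies, where e is the yield per recipient.

Doubling P would cover six constructs, but each would still give modest counts. Putting 5% LB in the growth agar roughly doubles both h and e. Your present number of plates should therefore supply about six matings, each about twice as productive.

Autoclave 10 g agar in 450 mL water, cool to 50°C, and add 500 mL sterile L1 and 50 mL LB. Grow the lawns on this for four days at 18°C under lights, inspect them microscopically for bacterial overgrowth, and resuspend at the density above. Use the same agar for mating.

A small bacterial population is no reason to leave LB out. These factors rest on limited evidence, so pour spare plates and include a mating of plain-grown cells at equal density.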